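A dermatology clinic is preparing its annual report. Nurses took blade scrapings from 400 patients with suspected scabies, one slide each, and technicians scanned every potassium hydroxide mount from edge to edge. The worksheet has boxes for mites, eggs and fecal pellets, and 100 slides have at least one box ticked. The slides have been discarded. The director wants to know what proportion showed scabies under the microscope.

**1. Why might 25% be too low?**

Blades cut mites apart, and hatching leaves broken shells. A slide holding only these remains fits none of the boxes, so it can be logged as negative despite a complete scan. Up to roughly a third of positives could be lost, although the evidence is too thin to support a correction factor.

**2. What should the report say?**

Ask the technicians whether they reliably counted pieces as mites or eggs. If so, 25% stands. Otherwise, write: "Mites, eggs or fecal pellets were recorded in 25%, a lower bound on microscopically confirmable scabies. The remainder had none of these three recorded. Fragments were not recorded separately."

**3. How should next year's worksheet change?**

Add a box for mite fragments (pieces with mouthparts, body pieces or lone legs) and another for eggshell fragments (split shells, boat-shaped halves, slivers or scraps). Train readers with reference images. Divide slides with any accepted feature by slides examined, then repeat using only the original three boxes. The difference shows what fragments add in this clinic.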